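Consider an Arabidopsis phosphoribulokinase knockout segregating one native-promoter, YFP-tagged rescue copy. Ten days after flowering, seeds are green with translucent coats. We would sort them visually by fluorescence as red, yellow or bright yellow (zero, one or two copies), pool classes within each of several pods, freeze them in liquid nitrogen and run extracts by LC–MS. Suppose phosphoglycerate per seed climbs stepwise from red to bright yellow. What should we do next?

Phosphoribulokinase makes ribulose bisphosphate, which Rubisco converts to phosphoglycerate, so a rise with each rescue copy is what we would expect if the enzyme limits this route in green seeds. Because we compare siblings within pods, the classes share their mother, age and light environment.

We might wonder whether sorting by eye, against red chlorophyll fluorescence, really separates seeds by enzyme level. The coats are translucent, however, and the YFP is attached to the enzyme itself and expressed from its own promoter, so brightness is a fairly direct guide to how much is present. Our likeliest mistake is to confuse one-copy and two-copy seeds. That would mix neighbouring pools and shrink the steps between them. To create a false staircase, brightness would have to follow something else that sets phosphoglycerate, such as developmental stage, and seeds within a pod differ little in that. Sorting errors therefore give us no reason to doubt the trend or repeat the experiment.

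We can take the result as evidence that phosphoglycerate rises with phosphoribulokinase dose, and move on to what that means for the seed. We should first look in the same LC–MS runs for ribulose bisphosphate, which should rise in parallel, and for upstream pentose phosphates, which may accumulate in red seeds. Then, since pool size does not measure flux, we should label illuminated seeds with 13CO2 and measure fatty acids in mature siblings, to learn whether the extra enzyme yields more carbon fixation and more oil.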